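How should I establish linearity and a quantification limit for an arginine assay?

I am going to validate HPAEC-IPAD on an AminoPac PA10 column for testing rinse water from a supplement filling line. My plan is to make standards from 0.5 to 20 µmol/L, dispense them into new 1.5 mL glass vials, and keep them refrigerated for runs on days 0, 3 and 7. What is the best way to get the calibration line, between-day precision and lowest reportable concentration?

Normally you would regress area on nominal concentration and pool the days, but that assumes the vials contribute nothing. Unwashed glass adds a peak overlapping arginine, worth roughly 0.6 µmol/L when fresh and about 2.4 µmol/L after a week at 4 °C. Even on day 0, that could double your lowest standard's response. The line may look straight while its intercept climbs, spoiling both precision and the quantification limit.

Prepare standards, blanks and samples in polypropylene, where water gives just a small, stable negative signal. Then fit each day's line, calculate precision from replicate controls, and estimate the limit as 10 × the standard deviation of low-level responses ÷ slope. Confirm it with standards at that concentration.

The peak is documented for only one supplier's glass, so inject water from both vial types on days 0 and 7 beside your lowest standard. Glass without the peak is acceptable. Until yours has passed on both days, validate in polypropylene and specify it in the procedure.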